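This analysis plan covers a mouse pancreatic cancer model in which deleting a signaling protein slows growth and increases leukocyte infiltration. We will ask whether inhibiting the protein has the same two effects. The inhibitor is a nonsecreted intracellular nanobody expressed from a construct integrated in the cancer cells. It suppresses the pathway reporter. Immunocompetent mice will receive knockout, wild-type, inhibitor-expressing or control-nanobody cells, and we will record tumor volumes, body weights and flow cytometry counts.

The primary analysis will compare each intervention directly with its matched control, for both tumor volume and CD45+ cells per milligram. The inhibitor will be compared with the control nanobody, and the knockout with wild type.

Such comparisons need more support when an inhibitor is given systemically, because it then reaches leukocytes and their precursors. Acriflavine, for example, can mimic the growth effect of Ago2 deletion and pass target controls while lowering infiltration and working without the adaptive immunity that deletion requires. That evidence is narrow and laboratories report mixed results, so a circulating drug should be checked in immunocompetent and Rag2-deficient hosts. Our inhibitor stays inside the cancer cells, just as the deletion does. Host cells are not exposed to its action, and the standard analysis will proceed.

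1. We will randomize mice to the four groups and measure tumors blind to group, treating each mouse as the experimental unit.
2. At the prespecified endpoint, we will calculate R as mean volume with the intervention divided by mean volume in its control. We will test differences on log volumes and report confidence intervals.
3. In separate cohorts, we will count CD45+ cells and their subsets per milligram early, while tumors are similar in size, and again at the endpoint.
4. We will estimate the difference between the inhibitor's effect and the knockout's effect on each outcome. A nonsignificant difference alone will not be called equivalence.
5. If both interventions slow growth and increase infiltration, we will conclude that inhibition in cancer cells reproduces those two effects of deletion.

Changes in infiltration will be read as consequences of altering the cancer cells, with the control nanobody accounting for expression of a foreign protein. This question requires no additional blood, spleen or immunodeficient-host arms to look for direct effects of the inhibitor on leukocytes.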